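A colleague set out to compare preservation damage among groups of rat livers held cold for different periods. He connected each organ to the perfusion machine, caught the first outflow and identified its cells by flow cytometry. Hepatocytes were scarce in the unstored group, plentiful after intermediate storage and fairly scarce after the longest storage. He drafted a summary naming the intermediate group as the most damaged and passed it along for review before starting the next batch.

The ranking cannot be accepted from this sample. Livers with severe cold injury deliver their intact hepatocytes later in perfusion, so their share in the first outflow can be several times smaller than that of moderately injured livers. His longest-stored group may well be the worst. Whether the missing cells burst in storage or need sustained flow to detach is unsettled.

He should first look at aspartate aminotransferase (AST) and potassium in that outflow, since high values alongside few hepatocytes point toward severe injury. The essential repair, however, is to count cells that have built up over the entire recirculation.

For the next batch, he should run at 21 °C, lead off the first 100 ml, and circulate about 400 ml for three hours, holding time and pressure limits constant across organs. He should then collect the well-mixed perfusate before introducing fresh fluid. A last flush is a weaker substitute because it narrows the gap between groups.

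Within the hour, the cells should be spun down at 200 g and stained. Among whole nucleated cells, those bearing ASGR1 but neither CD45 nor SE1 count as presumed hepatocytes. Their number, divided by all nucleated cells and multiplied by 100, gives the score. Absolute counts belong beside it, as total release can roughly halve with severe injury.

This approach rests on sparse rat data without transplant outcomes. He should therefore check that higher scores accompany higher AST, less bile and lower oxygen uptake, and should not declare any single liver viable from its score. If his circuit requires other settings, he should try initial, recirculated and final fractions from fresh, moderately injured and severely injured organs, keeping a fraction that puts all three in order.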